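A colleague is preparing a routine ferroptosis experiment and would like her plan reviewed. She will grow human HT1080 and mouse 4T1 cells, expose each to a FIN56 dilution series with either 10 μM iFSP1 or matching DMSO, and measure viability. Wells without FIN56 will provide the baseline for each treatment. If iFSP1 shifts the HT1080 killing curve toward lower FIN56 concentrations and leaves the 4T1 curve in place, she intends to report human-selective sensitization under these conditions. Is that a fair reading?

Yes, her design supports that reading. The human-specific description of iFSP1 becomes misleading when purified mouse FSP1 is tested in an NADH/resazurin reaction, where high doses inhibit it substantially. In that setting, someone expecting a resistant mouse control can wrongly condemn a good protein preparation.

Her experiment uses intact cells and 10 μM iFSP1. At that dose, the compound sensitizes HT1080 cells to FIN56-induced ferroptosis and does not sensitize 4T1 cells. These are the very lines, inducer and concentration for which the selectivity holds, so the explanation for the purified enzyme's behavior has no bearing on her conclusion.

The analysis is the usual one. She should express viability relative to the corresponding wells without FIN56, plot it against log FIN56 concentration, and compare the iFSP1 and DMSO curves within each line. A leftward shift means that the inhibitor has made the cells easier to kill. She should run the experiment as planned, keep 4T1 as the unresponsive comparison, and report a shift confined to HT1080 as human-selective sensitization at 10 μM.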